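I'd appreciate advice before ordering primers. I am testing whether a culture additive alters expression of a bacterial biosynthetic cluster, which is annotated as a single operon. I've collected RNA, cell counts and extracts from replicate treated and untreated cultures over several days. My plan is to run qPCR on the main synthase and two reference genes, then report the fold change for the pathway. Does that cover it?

Order primers for every gene in the cluster. Co-transcribed genes can go up, go down or remain unchanged under one treatment, so the synthase speaks only for itself, particularly if it shows nothing.

With efficient primers, normalize each target by subtracting mean reference Cq, and take untreated minus treated as its log2 fold change. Graph each gene by day, with confidence intervals, alongside product per cell from your extracts. Check agreement using gene-by-treatment interactions. Report a pathway response if they agree, and otherwise describe each gene and whether it follows the product.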